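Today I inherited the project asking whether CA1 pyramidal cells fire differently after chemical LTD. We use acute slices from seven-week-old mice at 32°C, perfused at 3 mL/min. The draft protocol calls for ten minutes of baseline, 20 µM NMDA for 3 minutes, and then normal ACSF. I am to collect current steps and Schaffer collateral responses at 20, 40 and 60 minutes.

Every 60-minute measurement comes from a cell that survived induction. Under this draft, some could stay irreversibly depolarized, probably driven by slowly clearing NMDA, and my firing data might represent only the tougher neurons.

I'll insert an immediate antagonist chase of 100 µM APV lasting 5 minutes, with 1.3 mM Mg²⁺ and 1 mM ascorbate in the ACSF throughout. Matching tubing delays will let NMDA finish inducing LTD before the block arrives. Time-matched controls will get just the chase. Since the benefit hasn't been quantified, I'll log every cell that fails to recover.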